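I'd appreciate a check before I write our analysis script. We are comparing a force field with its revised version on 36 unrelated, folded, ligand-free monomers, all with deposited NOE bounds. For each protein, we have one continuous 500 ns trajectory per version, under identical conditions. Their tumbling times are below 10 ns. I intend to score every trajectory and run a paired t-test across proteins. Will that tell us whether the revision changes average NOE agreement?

Yes. Scoring runs individually causes trouble when several replicates sample parts of the same ensemble, and a simple test misleads when repeats of one protein stand in for proteins generally. You have one trajectory per protein and version. Each score already uses all the available sampling, and each pair is a different protein, so go ahead.

1. Discard the same equilibration period from every trajectory and analyze matching windows.

2. Map the restraints onto your atoms, adding pseudoatom corrections only if the deposited bounds lack them. Record which force field refined each structure, as it may be favored.

3. Calculate R = [mean(r^−6)]^(−1/6) over the frames for each restraint. The sixth power suits windows so much longer than tumbling.

4. Take v = max(0, R − upper bound). Add these values and divide by the number of restraints, including those that are satisfied.

5. Read through the biggest violations as routine quality control. If an assignment demonstrably needs changing, change it for both versions and present both outcomes.

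6. Subtract the original version's score from the revised version's score for each protein. Plot the 36 differences to check that they are roughly Gaussian, and power-transform the scores if necessary.

7. Compute t = mean difference / (s/√36), where s is the standard deviation of the differences, using 35 degrees of freedom. The 95% confidence interval is the mean difference ± 2.03 × s/6. This spread already includes both sampling noise and variation in how proteins respond.

8. Redo the test with each protein left out, so that one partly unfolding molecule cannot determine the conclusion.

Report the change in ångströms with its interval. A negative value means that the revision fits the bounds more closely at this simulation length. Keep the claim to NOE agreement, since other properties may respond differently.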